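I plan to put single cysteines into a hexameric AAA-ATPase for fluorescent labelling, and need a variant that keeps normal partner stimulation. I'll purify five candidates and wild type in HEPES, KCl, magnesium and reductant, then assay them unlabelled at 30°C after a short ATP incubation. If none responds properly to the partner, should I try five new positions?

Before moving the cysteines, notice that all your candidates reach the assay by a single route. Uniform processing favours whichever candidate it happens to suit. Neuroscientists meet this when comparing real and simulated neurons: keeping only the busiest moments makes the recorded activity pattern look clearer, whereas sampling at random can put the simulation ahead.

Your equivalent of that selection rule is purification without nucleotide. Wild type may cope while a useful variant comes out unresponsive, and you would abandon a good labelling site. Five new variants would face the same risk.

An AAA-ATPase mutant's behaviour can depend on which nucleotide accompanied its purification, even after a short ATP incubation. The evidence covers one enzyme and the mechanism is unknown, but I would check before cloning again. Split fresh cells for all six proteins, and carry one portion through your present buffers and the other through the same buffers plus 1 mM ADP, from lysis onward. Measure protein by Bradford, since ADP absorbs ultraviolet light, and bring all assays to the same final ADP. Record basal and stimulated rates separately, then favour a variant that resembles its matching wild type in both preparations.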